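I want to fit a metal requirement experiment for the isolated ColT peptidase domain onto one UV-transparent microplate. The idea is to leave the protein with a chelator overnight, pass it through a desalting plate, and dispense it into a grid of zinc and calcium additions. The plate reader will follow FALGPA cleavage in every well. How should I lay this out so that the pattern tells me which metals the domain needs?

My grid varies the metals, but it also has to vary the chelator. This domain regains activity with zinc plus calcium after overnight EDTA, but not after 1,10-phenanthroline. A whole plate of phenanthroline-treated protein could make necessary metals look useless, however many replicates I ran.

EDTA is my default, then. Since results differ between labs, my first plate should check it.

I need three blocks: 10 mM EDTA, 10 mM phenanthroline and no chelator, all solvent-matched and held overnight at 4 °C. I'll desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Within each block, protein at 0.1 mg/ml gets nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes in the cold. I'll read at 25 °C with those metal concentrations maintained, and normalize to unstripped protein with both metals.

The stripped wells will keep substantial activity, so rescue means a rise above each block's own no-metal wells. Later plates will get whichever chelator permits that rise, and EDTA if both do.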